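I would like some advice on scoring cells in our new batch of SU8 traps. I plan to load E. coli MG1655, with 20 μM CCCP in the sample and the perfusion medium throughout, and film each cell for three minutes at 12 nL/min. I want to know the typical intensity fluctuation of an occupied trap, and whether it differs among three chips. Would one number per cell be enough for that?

Yes, calculate one score for each cell over its whole stay. Take the trap's mean intensity in every frame, cut away the moments of entry and exit, and divide the standard deviation of what remains by that of an empty trap on the same chip.

A single score becomes misleading when swimming cells are trapped, because they alternate between vigorous and weak motion. A swimmer filmed during a lull can then be mistaken for a permanently slow cell, and you need traces over time to separate them. Your cells will be in CCCP throughout, which stops their motors. They have no vigorous swimming to switch into, so dividing the films into short windows would add nothing to your comparison.

Expect a single peak at a score of roughly 2. Keep the flow, illumination and frame rate the same on all three chips, and load them from the same preparation so that culture differences do not look like chip differences.

Go ahead with whole-recording scores, and compare the chips by their medians and spreads, counting each cell once.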